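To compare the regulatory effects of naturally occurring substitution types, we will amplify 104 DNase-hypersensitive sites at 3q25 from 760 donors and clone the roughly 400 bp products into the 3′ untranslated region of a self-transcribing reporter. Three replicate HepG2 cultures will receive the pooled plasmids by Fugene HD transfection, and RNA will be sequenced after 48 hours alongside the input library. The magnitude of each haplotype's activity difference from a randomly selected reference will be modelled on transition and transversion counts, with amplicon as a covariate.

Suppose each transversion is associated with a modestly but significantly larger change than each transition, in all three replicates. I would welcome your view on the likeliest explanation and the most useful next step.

I start by asking why the substitution class should matter. A transition keeps a purine or pyrimidine in place, whereas a transversion swaps one for the other, generally changing local DNA shape and groove contacts more. Many transcription factor motifs tolerate either purine, or either pyrimidine, at a position. A modest average excess for transversions is what I would expect from that.

Could it instead be peculiar to this reporter or region? The inserts are transcribed, so variants could alter RNA stability as well as enhancer activity. To explain the result, though, those effects would have to be common, sizeable and preferentially caused by transversions. Some may occur, but transcriptional effects seem likelier in fragments selected for open chromatin. Both classes also share the same vector and cells, and 104 elements provide many sequence contexts, with amplicon accounted for. Unless a few elements carry the result, which dropping each in turn would reveal, a local quirk is unlikely.

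I also wonder about using magnitudes, because noise inflates absolute differences for poorly represented haplotypes, and all three replicates share one library. That would matter only if transversion-bearing haplotypes were systematically scarcer. I see no strong reason for a large imbalance, and adjusting for input counts would check it cheaply.

My reading is that transversions really do have slightly larger regulatory effects on average in this assay, most likely because they disrupt transcription factor binding more. The most useful next step is saturation mutagenesis of active elements, including some from other loci, comparing the transition with both transversions at each position. I would place these upstream of a minimal promoter with barcoded readout, which tests generality while removing the insert from the transcript. If the explanation is right, the excess should persist, concentrate within motifs and track predicted changes in binding.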